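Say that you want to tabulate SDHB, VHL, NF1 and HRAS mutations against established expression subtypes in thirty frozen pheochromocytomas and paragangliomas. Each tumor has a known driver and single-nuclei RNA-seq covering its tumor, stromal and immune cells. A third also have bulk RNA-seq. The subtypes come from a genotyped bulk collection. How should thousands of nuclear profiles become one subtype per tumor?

Start with where the counts originate. Each nucleus is either neoplastic or normal, so a tumor's total for gene g is A(g) = T(g) + N(g). Dividing each term by its own sum over genes gives

a(g) = (1 − f) × t(g) + f × n(g),

where f is the share of counts from normal nuclei. The complete and neoplastic profiles therefore differ by f × [n(g) − t(g)]. This can be substantial, as normal cells supply anything from almost none to roughly three quarters of nuclei.

Bulk tissue contains normal cells too, so A seems the obvious choice, and it generally clusters with matched bulk. Yet N sometimes pulls it away, while T alone regains the match. The algebra cannot pick the winner, and labs have reached different answers, so carry both forward and test them.

1. Obtain T from nuclei with neoplastic markers and supporting inferred copy number, and A from all nuclei. Quantile-normalize both to the reference's target distribution.
2. Separate platform from biology by fitting every reference gene against batch and driver genotype. Give no weight to unknown genotypes or the cluster with adrenal cortex admixture.
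3. What genotype leaves unexplained, averaged over a new set, estimates that set's shift. Thus offset = mean(expression − reference coefficient for that sample's genotype). Subtract it gene by gene, separately for A and T.
4. Select complete reference genes whose coefficient of variation exceeds the median by more than 3 median absolute deviations. Impute those you lack by averaging the 15 nearest bulk samples by cosine distance.
5. Mean-center and apply uwot's umap_transform to the fixed reference embedding (n_neighbors = 15, min_dist = 0.1, n_epochs = 1000, metric = "cosine", nn_method = "annoy"). Take provisional subtypes from bulk neighbors.

Finally, judge A and T against your paired bulk by call and correlation, and build the mutation table from the better one, or either if they tie. Enter unpaired tumors when A and T agree. When they don't, review the normal cells and subtype markers and list those tumors as uncertain.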